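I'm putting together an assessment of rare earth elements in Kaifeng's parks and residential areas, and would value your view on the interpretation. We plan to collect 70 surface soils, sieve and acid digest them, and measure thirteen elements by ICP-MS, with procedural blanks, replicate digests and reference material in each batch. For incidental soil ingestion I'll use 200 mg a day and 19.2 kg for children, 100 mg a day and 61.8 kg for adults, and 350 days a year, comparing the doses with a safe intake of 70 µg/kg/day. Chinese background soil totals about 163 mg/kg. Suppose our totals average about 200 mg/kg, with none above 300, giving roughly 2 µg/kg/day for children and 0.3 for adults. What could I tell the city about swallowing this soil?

The arithmetic holds: 200 mg of soil at 200 mg/kg supplies 40 µg a day, giving about 2 µg/kg/day for children and, with half the intake, 0.3 for adults. These doses are roughly 35 and 225 times below the benchmark.

Fixed inputs do conceal variation between people and sites. However, exposure frequency is already near its maximum, and 200 mg a day is a conservative intake. Even at 300 mg/kg, the child dose is only 3 µg/kg/day. Reaching 70 would require swallowing nearly 5 g of that soil daily. A 10 kg toddler swallowing a full gram daily would receive about 29, so ordinary variability cannot reverse the verdict.

The measured total may also differ from what the benchmark covers. Thirteen elements omit some rare earths, digestion may leave resistant minerals, fine particles on hands may be richer than sieved soil, and a limit expressed as oxides would add about 20%. These errors do not cancel, but even a rough, generous threefold allowance leaves the worst site near 9 µg/kg/day. The reference material will reveal poor recovery, and the gut dissolves only part of what acid digestion releases.

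The background comparison is more sensitive. Differences in element list, digestion and local parent sediment could account for the roughly 23% excess over 163 mg/kg, so that excess alone does not establish pollution.

The city could be told that incidental ingestion of soil at the sampled parks and residential areas poses a low health risk from rare earths. Children receive about 3% of the stated safe intake on average and just over 4% at most, while adults receive under 1%. The results give no reason for remediation or restricted access on this basis. The conclusion covers rare earths in swallowed soil, leaving diet, other contaminants and persistent deliberate soil eating to separate assessment.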